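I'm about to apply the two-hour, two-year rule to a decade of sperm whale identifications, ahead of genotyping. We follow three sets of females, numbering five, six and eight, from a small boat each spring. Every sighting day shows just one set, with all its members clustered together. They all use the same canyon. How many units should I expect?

Expect the rule to respect your sets, though a decade of pooling does invite a question. Links made this way are permanent, so occasional or late companionship can weld separate groups together. That is how merging units, or matrilines that often part, get lumped in kinship analyses.

This requires sets that are sometimes recorded together and sometimes apart. Yours never share a day, so they cannot share a two-hour window, whatever water they use. Each also appears complete, leaving no separately travelling subsets to conceal.

You will get three units, of five, six and eight. Run the rule across all ten years as usual, and take that list into the relatedness analysis.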